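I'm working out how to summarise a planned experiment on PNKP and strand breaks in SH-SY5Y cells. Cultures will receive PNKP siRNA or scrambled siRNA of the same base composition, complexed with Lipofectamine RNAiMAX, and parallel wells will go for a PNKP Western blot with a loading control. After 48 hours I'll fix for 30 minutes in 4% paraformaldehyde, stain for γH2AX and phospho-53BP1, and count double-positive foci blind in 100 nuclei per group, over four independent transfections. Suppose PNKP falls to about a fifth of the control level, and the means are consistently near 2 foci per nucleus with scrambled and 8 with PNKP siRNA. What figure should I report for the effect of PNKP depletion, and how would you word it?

Let's start with what focus counting assumes. It works best in flat, adherent cells with well-separated nuclei, low background damage and an intact ATM response. SH-SY5Y cells have that response, although their nuclei are smallish and they tend to clump. Merged foci would matter at dozens per nucleus, but at 2 and 8 we should resolve them if we image through the nuclear depth. Any merging would slightly understate the effect.

The method also assumes that foci reflect damage in comparable cells. These cells cycle, and replication or apoptosis can produce γH2AX. Could a shift in the population give us six extra foci? Even doubling the DNA in every cell would only take us from about 2 to 4. Requiring phospho-53BP1 also removes much of the replication background, and apoptotic nuclei usually show ring-like or diffuse staining that we can exclude. Breaks formed when forks meet unrepaired nicks would be a real consequence of losing PNKP.

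Then we have sequence specificity, since a scrambled control matches composition and lipid exposure but not seed-mediated silencing. An off-target would have to generate a substantial share of those six foci. That is possible, but we have removed most of an enzyme that makes broken DNA ends ligatable, so the direct explanation is much likelier. A second siRNA or a rescue would firm up the attribution.

So we report a fourfold increase, or about six extra foci per nucleus, with the confidence interval calculated from the four transfections. We shouldn't scale it up for the remaining PNKP or equate foci with an absolute number of breaks. We could write: "At 48 hours, PNKP siRNA reduced PNKP protein by about 80% and increased γH2AX/phospho-53BP1 foci from about 2 to 8 per nucleus relative to scrambled siRNA (fourfold; four independent transfections, 100 nuclei per group), consistent with accumulation of DNA double-strand breaks."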